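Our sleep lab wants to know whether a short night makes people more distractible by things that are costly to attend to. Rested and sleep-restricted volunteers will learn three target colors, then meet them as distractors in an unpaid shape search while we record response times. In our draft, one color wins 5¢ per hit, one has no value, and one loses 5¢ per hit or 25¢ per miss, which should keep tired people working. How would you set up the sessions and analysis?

Distractor slowing can reflect how much selecting a color improved a person's outcome, even when every outcome was a loss. That improvement is the expected payoff for a hit minus the expected payoff for a miss. Your losing color scores −5 − (−25) = +20¢, four times the winning color's value. An apparent effect of sleep on loss processing could therefore be an effect on reward learning.

The essential repair is to make all wrong and late answers worth nothing. Let hits on the losing color subtract 10¢ four times in five and add 10¢ otherwise. Give the winning color the opposite odds, and leave neutral at zero. Selecting the losing color now costs 6¢ on average.

Counterbalance the colors, provide $10 up front, and tell volunteers only that they can win or lose money. Begin with 600 trials and an 800 ms limit. People generally go on answering, with somewhat lower accuracy for the losing color. I cannot promise that for sleepy people, so pilot both groups and inspect hits and timeouts by color and block.

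Have the software tally hits and present whichever color is furthest behind, choosing randomly among ties. Every color then gets the same number of successful selections, to within one.

Test with winning, losing, neutral and no trained distractors. In each group, verify slowing for winning relative to neutral, contrast winning with losing, and evaluate losing against neutral with a Bayes factor. Then test the interaction of group and distractor. Even the basic effect is hard to detect with a few dozen people, and a group difference will need more.

At debriefing, ask what determined their earnings, and classify anyone mentioning color as aware. If volunteers find the losing color and purposely sit out, it should capture attention, particularly among the aware, so test awareness by distractor too. Absence of both patterns counts against that strategy but cannot exclude it. Absent slowing also cannot tell you whether the color was suppressed.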